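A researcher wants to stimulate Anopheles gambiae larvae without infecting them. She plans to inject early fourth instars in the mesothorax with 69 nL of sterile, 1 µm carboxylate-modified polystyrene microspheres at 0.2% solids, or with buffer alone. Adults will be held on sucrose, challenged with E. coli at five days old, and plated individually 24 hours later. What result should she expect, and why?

Model answer: A nonliving stimulus is expected to act across metamorphosis, which can fail if the host disposes of it and the response subsides. That is the probable reason why heat-killed E. coli, unlike live E. coli, gives adults almost no protection after larval injection.

Such a failure requires material that the insect can break down. Mosquitoes cannot digest injected polystyrene, even after their hemocytes engulf it, and beads of this kind are known to improve adult clearance in this species. She should proceed with her sterile treatment unchanged, and expect loads roughly 60% below those of the controls, although the exact size may vary with the colony.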